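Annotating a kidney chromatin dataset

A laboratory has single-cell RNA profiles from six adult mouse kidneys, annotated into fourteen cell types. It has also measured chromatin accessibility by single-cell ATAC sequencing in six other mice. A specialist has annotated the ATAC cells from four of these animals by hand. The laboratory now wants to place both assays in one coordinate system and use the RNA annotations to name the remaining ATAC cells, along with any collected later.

Align the assays without labels, and bring the labels in afterward. Run GLUE or bindSC with peaks and prior peak–gene links, keeping counts unbinarized. Then give each ATAC cell the commonest label among its 30 nearest RNA neighbors.

Training a cell-type classifier into the embedding may seem more direct, but it usually fails to improve transfer. With GLUE, expect lower accuracy even for types present in both assays. One untested explanation is that the labels emphasize RNA distinctions that chromatin does not follow.

Any such addition must therefore be validated on ATAC cells. Train with loss = original loss + λ × RNA cross-entropy, including λ = 0, with identical seeds and neighbor voting. Choose λ on two annotated mice and evaluate it on the other two, averaging recall over the shared types. Keep the classifier only if its gain exceeds the variation between runs.

The effect depends on the method, and scDML can benefit substantially. Less is known about tuned weights or other forms of supervision, and an individual tissue may depart from the average.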